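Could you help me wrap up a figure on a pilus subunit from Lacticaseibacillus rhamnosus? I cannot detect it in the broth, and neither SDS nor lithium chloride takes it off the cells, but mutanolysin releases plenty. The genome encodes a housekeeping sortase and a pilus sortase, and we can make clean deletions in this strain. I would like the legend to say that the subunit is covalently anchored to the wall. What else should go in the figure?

The most useful addition is a strain with both sortases deleted. Your washes break only some non-covalent contacts, and digestion frees trapped material along with linked material. A subunit can therefore give exactly your result with no sortase present. Deleting the housekeeping enzyme alone would leave the pilus enzyme working.

Process the double mutant alongside the wild type, with a subunit deletion as the antibody control. Keep the broth, then split the cells among buffer, 0.5% SDS for 90 minutes at 25 °C, 1 M LiCl for an hour at 42 °C, and mutanolysin with 0.5 M sucrose and protease inhibitors. Equalize loading by optical density times culture volume, and check that a known non-covalently bound protein washes off.

If the subunit moves into the mutant's broth or either wash, you can report sortase-dependent anchoring, even with much left in the digest. If the patterns are identical, try boiling purified walls in SDS, or seek the peptidoglycan-linked peptide by mass spectrometry for direct proof. Meanwhile, your legend should say that the subunit is tightly wall-associated and that non-covalent retention has not been excluded.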